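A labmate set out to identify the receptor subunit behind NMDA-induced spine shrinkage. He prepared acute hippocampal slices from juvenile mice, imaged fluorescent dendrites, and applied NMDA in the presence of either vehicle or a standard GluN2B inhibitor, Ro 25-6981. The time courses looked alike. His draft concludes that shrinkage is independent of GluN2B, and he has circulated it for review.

Repeat the experiment with 2 µM conantokin-G, a competitive antagonist at the GluN2B glutamate site, before drawing that conclusion. Agonist binding triggers shrinkage through the GluN2B cytoplasmic tail even when no ions pass. Ro 25-6981 acts on the amino-terminal domain and can cut current by half without interrupting this process. Similar time courses are thus expected even if GluN2B is essential.

First, soak slices in peptide or vehicle for 40 minutes, and keep the same treatment in the bath for the entire recording. Next, acquire 30 minutes of baseline at one stack every 4 minutes, tracking around 15 spines spread over several segments. Deliver 20 µM NMDA for 3 minutes and continue for an hour.

Express volume as F/F₀, where F is integrated spine fluorescence corrected for background and overall brightness, and F₀ is its baseline average. The effect is small, so discard experiments with more than 7% fitted baseline drift. Compare animal means at 50–60 minutes, starting with eight or nine animals per group and revising for pilot variability. If GluN2B is needed, expect roughly three-quarters of the shrinkage to disappear.

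Should it persist, confirm that the peptide removes about two-thirds of the NMDA receptor field potential, isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Where available, add D-APV, which should abolish shrinkage, and MK-801, which should not. If MK-801 does, current probably matters in these slices and allosteric inhibition may be informative.

Retain imaging as the endpoint, because GluN2A inhibition can weaken synaptic depression without affecting shrinkage. Finally, acknowledge that conantokin-G has incompletely defined selectivity and also inhibits receptors containing both subunits. Deleting GluN2B or replacing its tail would make a stronger case.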